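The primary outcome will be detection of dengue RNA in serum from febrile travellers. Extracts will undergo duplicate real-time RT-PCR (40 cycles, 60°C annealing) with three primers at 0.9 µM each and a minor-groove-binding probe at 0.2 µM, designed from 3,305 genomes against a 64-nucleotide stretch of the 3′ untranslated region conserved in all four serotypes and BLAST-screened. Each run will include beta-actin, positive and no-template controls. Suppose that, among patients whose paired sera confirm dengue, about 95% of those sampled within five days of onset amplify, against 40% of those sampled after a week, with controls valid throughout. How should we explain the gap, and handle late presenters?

The obvious reading is that the gap reflects clearance of viraemia. Dengue RNA is abundant in serum during the first few days of fever, then falls steeply as antibodies rise, often becoming undetectable around the end of the first week. Detection of 95% early and 40% late fits that course.

A technical failure could undo this reading only if it fell mainly on late samples. Primer or probe mismatch is a poor candidate, because the target is conserved across all four serotypes and the same assay detects nearly all early cases. Late presenters would have to carry systematically different viruses. Widespread extraction failure or inhibition is also unlikely with valid beta-actin controls, and the positive controls show that the runs worked. A small loss of efficiency would matter most near the detection limit, but late samples would be near that limit because their viral load had already fallen.

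We will therefore report sensitivity separately by time since onset, with confidence intervals, using paired serology as the reference. Patients sampled on days 6 and 7 will form an intermediate group. We expect late positives to have higher Ct values and more discordant duplicates.

For patients presenting after a week, a positive PCR will confirm dengue, but a negative will not exclude it, since about 60% of true cases will be missed. These patients will have IgM and IgG testing, alongside NS1 antigen, which can outlast detectable RNA. A single positive IgM will count as probable dengue, interpreted with flavivirus exposure and vaccination history. Seroconversion or a fourfold titre rise in a second serum 10 to 14 days later will provide confirmation, and clinical care will proceed in the meantime.

Falling viraemia holds as the explanation. RT-PCR will remain the main test for early presenters, and late presenters will be classified using serology as well.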